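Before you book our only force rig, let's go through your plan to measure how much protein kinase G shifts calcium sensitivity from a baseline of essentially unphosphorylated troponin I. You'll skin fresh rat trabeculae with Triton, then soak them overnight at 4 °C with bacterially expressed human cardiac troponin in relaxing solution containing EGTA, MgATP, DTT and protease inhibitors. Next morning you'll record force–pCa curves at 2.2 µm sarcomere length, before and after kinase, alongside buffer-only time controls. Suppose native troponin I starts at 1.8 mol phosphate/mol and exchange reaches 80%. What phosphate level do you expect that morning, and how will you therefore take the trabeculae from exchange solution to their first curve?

We start with the arithmetic. Bacterial troponin arrives unphosphorylated, so retaining 20% of the native protein at 1.8 mol/mol gives 0.36 mol/mol. That is already appreciable, equivalent to 18% of troponin I carrying phosphate on both of the N-terminal serines that protein kinase G targets.

But that sum assumes nothing adds or removes phosphate overnight. Triton removes membranes and most soluble enzymes, yet some kinases and phosphatases remain bound to myofilaments. The MgATP that keeps our trabeculae relaxed also supplies those kinases, while we provide fresh substrate for many hours. EGTA suppresses calcium-dependent kinases but leaves protein kinase A able to work, and DTT and protease inhibitors help preserve enzymes. Cold slows them without stopping them. The incoming troponin could therefore become phosphorylated at the very sites we want empty. Retained phosphatases, which we have not inhibited, pull the other way, and we cannot calculate the balance from the facts given.

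Our buffer-only controls cover rundown on the rig, and fixed sarcomere length deals with length-dependent activation. Neither reveals phosphate already present before the first curve. Occupied sites would shrink the kinase response, and we could mistake that for a weak effect of protein kinase G. Omitting ATP overnight would prevent new phosphorylation but would not ensure removal of the native remainder, so dephosphorylation belongs after exchange. It may also strip myosin-binding protein C and regulatory light chain, so our shift will refer to a broadly dephosphorylated background, shared by the time controls.

We should thus treat 0.36 mol/mol as a nominal figure that could be substantially exceeded, and going straight to the rig carries a real risk of underestimating the shift. We will wash out free troponin, treat with PP2A catalytic subunit, and wash it out thoroughly so that it cannot oppose the kinase, then record the first curve promptly. Before booking, we will confirm by Phos-tag blot that trabeculae taken through this whole sequence have near-zero troponin I phosphorylation.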